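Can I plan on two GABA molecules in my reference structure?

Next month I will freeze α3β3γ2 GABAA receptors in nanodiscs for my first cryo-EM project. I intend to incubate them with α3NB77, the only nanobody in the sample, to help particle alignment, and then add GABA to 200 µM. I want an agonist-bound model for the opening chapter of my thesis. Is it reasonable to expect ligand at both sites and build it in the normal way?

Yes, expect both sites to be filled. What decides it is which nanobody you are using.

The sample that calls for a different approach contains the potentiator α3NB83. When that nanobody goes in ahead of GABA, one pocket is closed yet shows no GABA density, despite the nanobody sitting elsewhere on the receptor. Blocked entry is the likely reason, although poorly resolved ligand has not been excluded. Anyone wanting that complex fully occupied should add GABA first.

Your tube contains only α3NB77, which is a silent binder. With it and saturating GABA, the ordinary expectation of two occupied pockets is right. You have no reason to rearrange your incubations or set up a binding assay comparing the two orders.

Once you have a map, look at the density in each pocket as you would for any ligand, fit GABA into it, refine, and check that the contacts make chemical sense. Freeze the sample as you have described and plan on a model with two GABA molecules.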